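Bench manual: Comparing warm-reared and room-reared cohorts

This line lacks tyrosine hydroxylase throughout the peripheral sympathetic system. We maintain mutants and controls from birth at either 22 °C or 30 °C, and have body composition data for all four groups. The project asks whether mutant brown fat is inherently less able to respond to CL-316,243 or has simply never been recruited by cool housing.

1. Keep every cohort awake. Routine pentobarbital can create an apparent deficit or inflate a real one, probably because mutants cannot offset cardiopulmonary depression. The evidence is narrow, so tissue confirmation is required.
2. After weighing, allow 90 minutes in individual 33 °C cages to obtain quiet readings.
3. Measure handling effects with a saline injection, and give everyone equal time to resettle.
4. Inject CL-316,243 (1 mg/kg, subcutaneous). To isolate the sustained effect, take mean expenditure at approximately 40–180 minutes, less settled baseline.
5. For each rearing temperature, fit `rise ~ genotype * sex + body mass` and compare within sexes. Inspect activity, which can mimic thermogenesis.
6. Remove oxygen delivery from the question by assaying collagenase-digested fat. Read basal respiration, then add CL-316,243 (1.25 µM), oligomycin (1 µM), and FCCP (10 µM) sequentially. Assess depot capacity through mass, UCP1, and respiratory chain proteins.
7. Judge inherent capacity from the 30 °C cohort. At 22 °C, nerves recruit control fat, producing a true difference that hours of warmth cannot erase.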